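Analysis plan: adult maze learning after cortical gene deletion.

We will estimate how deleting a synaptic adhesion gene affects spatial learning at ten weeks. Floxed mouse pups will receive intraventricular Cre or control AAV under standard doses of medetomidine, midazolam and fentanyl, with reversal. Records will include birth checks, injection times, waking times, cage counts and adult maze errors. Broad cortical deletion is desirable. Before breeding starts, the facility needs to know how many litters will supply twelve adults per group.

Litter requirements will assume injection at 48-72 hours, counted from the latest possible birth time. Earlier dosing would favour spread, but with this anaesthetic it would probably leave no adults to test. Waking will not count as survival, because pups can die 12-24 hours afterwards. Since the age boundary is thinly supported, we will first follow a few treated pups and untreated littermates for at least 24 hours. Litters needed will then equal total adults required divided by expected usable adults per litter, rounded up, allowing for later losses and exclusions.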